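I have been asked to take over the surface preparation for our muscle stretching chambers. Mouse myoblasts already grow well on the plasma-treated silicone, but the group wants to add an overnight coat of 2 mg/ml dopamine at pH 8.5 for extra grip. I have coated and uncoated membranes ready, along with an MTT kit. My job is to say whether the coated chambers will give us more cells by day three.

My first instinct is that better grip means more cells, but this silicone already supports growth. Contact with polydopamine alone can strengthen attachment while slowing division. I should therefore expect MTT to run above the control for roughly 12 hours, then below it over 24–72 hours, with fewer cells that are each about as active. On untreated silicone, where little sticks, the attachment gain might win.

The time course matters most. I will seed sparsely, read at 6, 24, 48 and 72 hours, subtract matching cell-free blanks and divide each coated value by its same-time control. Sister membranes will give cell numbers from DNA content. If total signal drops while signal divided by cell number holds steady, I have fewer cells, and EdU labeling will show whether they are dividing less. A low MTT value alone would not justify calling the coating toxic.

The detailed evidence comes from human marrow stem cells, and laboratories disagree, so I will pilot this with our myoblasts before promising a yield.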